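Measuring NADPH inside mitochondria requires getting a sensor into them. One two-part fluorescent sensor remains in the cytosol, despite a suitable targeting peptide, when its halves are joined by a long linker. Shortening the linker permits delivery, for unknown reasons.

Silencing a cytoplasmic message with Cas13 requires a guide RNA in the cytoplasm. Guides made from the customary U6 promoter stay largely nuclear, so sound sequences seem weak until a different cassette gets them exported. In both cases, successful manufacture conceals failed delivery.

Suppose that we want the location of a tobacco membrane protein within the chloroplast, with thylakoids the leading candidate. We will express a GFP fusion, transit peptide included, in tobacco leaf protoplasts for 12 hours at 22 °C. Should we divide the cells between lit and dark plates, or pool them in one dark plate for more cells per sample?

This fusion also has an internal journey that expression cannot guarantee. Stuck in the stroma, like the sensor in the cytosol, it would be assigned to the wrong compartment.

Here, however, the thing to vary is the incubation. Arabidopsis SCY1, a thylakoid protein, is imported in darkness but reaches thylakoids only in light. Tobacco needs testing, so divide the cells. Give one plate growth light during the donors' daytime, and let the dark plate reveal import without that help. Include stromal and envelope markers. If the fusion joins chlorophyll in light and the stromal marker does not, trust the lit plate. If the plates agree, either will serve.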